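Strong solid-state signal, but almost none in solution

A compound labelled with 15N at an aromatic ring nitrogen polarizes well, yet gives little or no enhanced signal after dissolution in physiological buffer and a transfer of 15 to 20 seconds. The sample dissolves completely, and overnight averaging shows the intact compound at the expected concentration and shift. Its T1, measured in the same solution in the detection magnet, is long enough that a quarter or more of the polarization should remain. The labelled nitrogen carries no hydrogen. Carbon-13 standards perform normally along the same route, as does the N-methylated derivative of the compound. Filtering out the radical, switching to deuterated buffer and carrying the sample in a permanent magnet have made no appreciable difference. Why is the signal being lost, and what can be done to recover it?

The polarization is most likely relaxing at low field during transfer, through chemistry at the nitrogen lone pair. Your high-field T1 does not measure this loss. The N-methyl derivative is the best clue, because its lone pair is blocked. There are two plausible mechanisms.

1. Transient protonation is my first choice, though it is unproven. Even well above the pKa, a small protonated fraction exchanges rapidly with water, modulating the nitrogen-proton coupling and driving relaxation. Deuterated buffer still exchanges, and a carrier magnet can be too weak to suppress the effect. The fix is to transfer the compound in strong base, since the lifetime can keep improving many pH units above the pKa. Use ordinary water, as D2O can shorten the ring nitrogen's T1 in base.
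2. Trace paramagnetic metals, such as copper or iron, may be binding the nitrogen. They would survive radical filtration. Use Chelex-treated solutions with 0.1 to 1 mM EDTA or DTPA.

Base does not work equally well in every lab or for every ring, so test it on yours. I would run three dissolutions with identical timing.

1. Use your usual buffer plus chelator. Recovery points to metals.
2. Use 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13, having checked that the compound survives hot base. Recovery only here points to proton exchange. Confirm that the collected liquid is at pH 12 to 13, since the sample can shift it.
3. Repeat the alkaline run, but neutralize before transfer. Losing the signal again confirms that pH along the route is what matters.

For routine use, choose the pH by how much signal survives, and detect without neutralizing if you can. Otherwise, keep the solution alkaline until it is inside the detection magnet, then inject it into pretitrated acid and buffer waiting in the tube. Neutralizing on the bench or in the stray field can undo the gain within seconds. Rehearse the volumes with unlabelled compound, and mix thoroughly before the solution meets anything biological.

If base is unacceptable, try a large excess of urea or unlabelled nicotinamide in the dissolution medium, starting at a few hundred millimolar. Such additives can slow low-field relaxation of ring nitrogens, but need checking against your application. Shortening the transfer also pays disproportionately, so an automated line taking two or three seconds is the other good fallback.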